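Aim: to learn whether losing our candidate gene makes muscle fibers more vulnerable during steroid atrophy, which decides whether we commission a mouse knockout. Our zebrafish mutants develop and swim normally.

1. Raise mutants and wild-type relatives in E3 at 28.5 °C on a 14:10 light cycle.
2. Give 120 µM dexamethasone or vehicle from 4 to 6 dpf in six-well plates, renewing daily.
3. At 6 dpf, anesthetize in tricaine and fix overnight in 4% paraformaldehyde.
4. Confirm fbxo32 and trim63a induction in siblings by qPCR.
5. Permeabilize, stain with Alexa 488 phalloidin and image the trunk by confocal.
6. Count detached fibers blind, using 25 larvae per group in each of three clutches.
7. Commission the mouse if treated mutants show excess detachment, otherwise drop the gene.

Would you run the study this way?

The decision rests on what an absence of detached fibers would mean, so it helps to follow what each step does to the muscle. Tricaine suppresses contraction, but a brief exposure just before fixation should not erase existing damage, and it limits tearing from spasms in the fixative. Paraformaldehyde preserves phalloidin binding well. Poor penetration at 6 dpf could mimic missing fibers, although retracted fiber ends are usually distinguishable from weak staining. None of these warrants a change.

Dexamethasone is more troublesome. Besides inducing atrophy, glucocorticoids can dampen inflammation and protect fragile muscle, which is why they are used in muscular dystrophy. Your treatment could therefore shrink fibers while leaving their attachments intact, or even reduce detachment. Induction of fbxo32 and trim63a would confirm a transcriptional response, but it would not show that fibers had wasted or that your endpoint could detect the consequences.

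The housing compounds this risk. Detachment generally occurs when contractile force exceeds the strength of the attachment at the myoseptum, and larvae swimming freely in six-well plates experience little strenuous loading. Normal swimming in your mutants is compatible with a weakness that appears only under load. You could easily find almost no detachment in all four groups and discard a gene that matters. Excess detachment would be informative, but its absence would say little.

I would run it with two changes. First, measure fiber cross-sectional area at matched somites in the confocal stacks, asking whether mutants lose more than wild types relative to their own vehicle controls. Second, give a subset of every group a standardized mechanical challenge before anesthesia, such as swimming in methylcellulose, at an intensity that damages a known fragile line. Let a steroid-dependent mutant excess in either measure support the mouse, and drop the gene only if both are negative despite measurable wild-type atrophy. I am fairly confident that the current design risks a false negative, though less sure how much protection dexamethasone itself would provide.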